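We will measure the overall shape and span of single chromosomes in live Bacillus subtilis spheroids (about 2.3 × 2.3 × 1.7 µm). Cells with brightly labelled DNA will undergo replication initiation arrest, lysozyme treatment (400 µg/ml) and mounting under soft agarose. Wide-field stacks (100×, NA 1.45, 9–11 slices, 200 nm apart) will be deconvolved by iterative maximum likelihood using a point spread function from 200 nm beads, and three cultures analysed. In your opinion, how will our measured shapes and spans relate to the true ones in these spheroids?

The relevant comparison is between chromosome size and optical resolution. This objective resolves roughly 0.25 µm laterally and 0.6 µm axially, whereas the chromosome probably spans 1–2 µm. Iterative deconvolution can turn noise into beads or thin bridges near the resolution limit, but changing the overall shape would require inventing features several times larger. That is unlikely with bright labelling and moderate iteration, and the same outline should be visible in the raw images.

The calibration does not cancel perfectly. The 200 nm beads slightly overstate the blur, and beads on glass lack the aberration experienced deeper in an aqueous sample. Within 2 µm of the coverslip, the lateral effect is small, although refractive mismatch stretches axial distances by roughly 15–25% unless corrected. The stack also covers only 1.6–2.0 µm, so it can clip axial blur. These effects matter for thickness but would hardly turn a compact mass into an arc.

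The measured overall shapes and lateral spans should therefore represent the true ones in these spheroids well, with spans accurate to roughly 0.1–0.2 µm, depending on the boundary threshold. Axial extents, thin widths and fine substructure will be less reliable.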